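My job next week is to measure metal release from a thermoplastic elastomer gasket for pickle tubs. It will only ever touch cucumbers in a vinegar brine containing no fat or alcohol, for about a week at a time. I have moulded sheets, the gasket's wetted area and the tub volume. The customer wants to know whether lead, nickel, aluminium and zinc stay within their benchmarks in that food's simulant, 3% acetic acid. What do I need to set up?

Release figures come from soaking a known area of material in a liquid that stands in for the food, then measuring what has entered the liquid. So I need the liquid to fit the question. Acid alone can mislead when an elastomer is being cleared for dairy or alcoholic foods, since some formulations shed much more lead or nickel into 50% ethanol. This gasket meets only fat-free, alcohol-free brine, and I'm being asked about release into acetic acid itself. The ordinary acid test answers that directly.

1. I'll cut duplicate pieces and work out their areas, cut edges included. Each goes into its own polypropylene tube, fully covered by 2 mL of 3% acetic acid per cm².
2. I'll fill tubes with acid alone as blanks and treat them identically throughout.
3. Contact lasts longer than a day, so everything stays at 40 °C for ten days.
4. I'll recover the liquid, add ruthenium as the internal standard, and dilute tenfold with 3.5% nitric acid containing 200 μg/L gold. Then I'll measure by ICP-MS and correct for the dilution.
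5. As in any run, a raised blank or mismatched duplicates would mean tracing the source and repeating.
6. Taking release per unit area to be the same in the tub, I'll multiply each concentration by the gasket's wetted area per mL of contents and divide by my test ratio of 0.5 cm²/mL.
7. I'll compare those estimates with the benchmarks borrowed from plastics and metals, which are 10 μg/kg for lead, 20 for nickel, 1,000 for aluminium and 5,000 for zinc.

If all four come in under their benchmarks, I'll report that the gasket passes for these metals in the brine's simulant. I can book the incubator and make up the acid.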